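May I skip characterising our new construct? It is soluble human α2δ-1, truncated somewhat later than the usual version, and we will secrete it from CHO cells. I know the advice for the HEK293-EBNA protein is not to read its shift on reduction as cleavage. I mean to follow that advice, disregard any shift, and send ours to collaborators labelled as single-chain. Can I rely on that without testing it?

That label could send your collaborators cleaved protein under the wrong name. The HEK293-EBNA product is mostly uncleaved despite running about 20 kDa lower after reduction, but you have changed both truncation and host. Neither its lack of processing nor its unexplained shift can be assumed to carry over. Disregarding the shift leaves your question open, so make two comparisons.

Start with a blot for δ or a C-terminal tag, using equally heated samples with and without DTT and a gel that preserves the 10–25 kDa range. See whether reduction leaves the signal in the main band or sends it to a small one.

Then weigh the protein. Keep portions in PBS overnight at 4 °C with and without 10 mM DTT, desalt, and compare them by linear-mode MALDI-TOF in sinapinic acid. If this contradicts the blot, first try reducing under denaturing conditions.

Ship it as mostly single-chain if the main species keeps its C-terminus and mass, and as cleaved if it loses the C-terminus and the mass expected for δ.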